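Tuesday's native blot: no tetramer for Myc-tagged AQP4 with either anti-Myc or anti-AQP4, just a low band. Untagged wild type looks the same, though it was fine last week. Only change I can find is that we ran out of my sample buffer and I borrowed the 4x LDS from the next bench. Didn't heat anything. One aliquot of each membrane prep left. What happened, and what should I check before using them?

The LDS almost certainly did it. It is essentially SDS with a different counterion and can break up AQP4 tetramers without heating. That explains why wild type collapsed too and both antibodies saw the same low band. Tuesday's blot therefore says nothing against your Myc construct, and the remaining aliquots should be fine if they never met that buffer.

Before thawing them, get or make native sample buffer. At 1x, the usual blue native recipe is 50 mM Bis-Tris at pH 7.2, 50 mM NaCl and 10% glycerol. Check that the gel and running buffers are native too, and rinse the tank free of SDS. If you can find any expendable AQP4 material, such as a fresh wild-type lysate, run it in native buffer and LDS with empty lanes between. A tetramer only in native buffer settles it.

Then thaw the aliquots on ice, take just enough for a lane or two, and snap-freeze the rest before adding detergent. Solubilise exactly as you did last week and, for blue native, add G-250 to about a quarter of the detergent concentration just before loading. Probe with anti-AQP4 first, since it sees both proteins.

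If wild type still runs low, try fresh detergent, then fresh membranes. Only suspect the tag if wild type recovers and the tagged protein doesn't.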